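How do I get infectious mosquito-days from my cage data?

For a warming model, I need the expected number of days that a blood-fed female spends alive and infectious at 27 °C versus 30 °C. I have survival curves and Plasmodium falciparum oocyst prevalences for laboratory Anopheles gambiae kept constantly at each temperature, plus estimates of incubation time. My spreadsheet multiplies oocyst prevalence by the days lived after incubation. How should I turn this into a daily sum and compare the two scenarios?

Sum S(t) × O × C × F(t) over days. S is survival, O is oocyst prevalence, and F is the fraction of successful infections that have matured. The factor your spreadsheet lacks is C, the chance that a mosquito with oocysts ever gets sporozoites in its glands.

That omission could reverse your comparison. C is about one at 27 °C, but established infections increasingly fail above 28 °C, leaving only around a seventh at 30 °C. Your calculation credits heat with faster incubation while missing this cost. If it currently rated both scenarios equally, the corrected version would give the hotter one roughly a seventh as many infectious days.

Since you lack gland data, borrow those temperature-matched values and propagate uncertainty in both O and C through the sum. You will not be counting heat damage twice, because C applies only to mosquitoes that already have oocysts.

The 30 °C value is thinly supported. You can check it by dividing plateau gland prevalence by oocyst prevalence in a new cohort. Remeasure before extending it to wild mosquitoes or daily temperature swings, and remember that sporozoite presence does not give transmission per bite.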